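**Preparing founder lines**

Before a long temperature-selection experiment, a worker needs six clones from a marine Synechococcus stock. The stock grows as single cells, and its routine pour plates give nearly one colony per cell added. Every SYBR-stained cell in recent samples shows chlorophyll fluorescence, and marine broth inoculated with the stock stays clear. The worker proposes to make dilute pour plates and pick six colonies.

The clear broth and the absence of unpigmented cells indicate that this stock is already free of heterotrophs. Ordinary pour plating is the right choice.

Pour plates cause trouble with mixed cultures, where bacteria probably swim through the soft agar into colonies, and where isolated cyanobacteria may need those same bacteria to grow. Such cultures call for drying dilute drops on a 0.2 µm filter above live helpers. Here there are no contaminants to exclude, and nearly complete recovery shows that single cells grow without assistance.

Count an exponentially growing culture and dilute it to give a few dozen cells per dish. Mix the cells into the usual cooled soft agarose medium, pour several plates, and incubate at the customary light and temperature. Confirm that colony numbers are close to the input, as before, since this supports single-cell origin. Pick six well-separated colonies, with a few spares, into liquid medium. After scale-up, repeat the routine broth and staining checks to catch anything introduced during handling.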